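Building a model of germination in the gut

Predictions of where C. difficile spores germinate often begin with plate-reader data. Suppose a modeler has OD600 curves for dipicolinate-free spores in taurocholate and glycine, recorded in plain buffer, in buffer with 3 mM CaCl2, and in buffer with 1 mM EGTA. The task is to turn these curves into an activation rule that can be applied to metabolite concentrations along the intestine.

Fit the baseline for calcium signaling to the plain-buffer curves. Using the EGTA curves as the zero point could force the model to demand a calcium signal, and so underpredict germination wherever glycine would suffice. Calcium as the sole co-germinant is half-maximal at roughly 2–5 mM, whereas a separate, probably cofactor, requirement appears to be met by low-micromolar traces. EGTA removes both.

If plain-buffer spores germinate beyond the settling of a nongerminating control, write the rule as taurocholate AND (glycine OR signaling calcium), with trace calcium assumed present. Allow calcium to speed the glycine response, which it can do at about 0.2 mM.

Before adding a term for the trace requirement, obtain a 0–50 µM EGTA series, sampled densely at 2–10 µM. At the lowest strongly blocking dose, compare untreated wells with EGTA, equimolar CaCl2, and both. Include the term if calcium at least partly rescues without stimulating alone. Mark it provisional, because no target is known and EGTA binds other metals, and repeat the titration for each strain and buffer modeled.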